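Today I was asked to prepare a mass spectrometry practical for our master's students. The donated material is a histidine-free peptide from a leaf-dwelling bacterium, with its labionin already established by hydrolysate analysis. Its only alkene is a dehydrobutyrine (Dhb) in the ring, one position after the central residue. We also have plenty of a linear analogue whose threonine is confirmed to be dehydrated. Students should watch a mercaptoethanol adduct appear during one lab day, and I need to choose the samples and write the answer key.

I should use the cyclic peptide as the likely reactive sample and the linear one as the slow comparison. Choosing the open chain because it looks more accessible could leave the class with nothing to see. Ordinary Dhb accepts thiols poorly, whereas an adjacent labionin can raise its reactivity by an order of magnitude or more, crowding notwithstanding.

Each group will mix 10 µM peptide with 10 mM mercaptoethanol in 20 mM Tris, pH 8.0, keep it at 37 °C, and sample after one and five hours. Treating ionization as equal, they will use the +78.01 Da peak to find f = adduct/(adduct + unreacted), then see whether k = −ln(1 − f)/t stays constant. I will plan around a half-life of roughly two hours for the cyclic form. That may not carry over between scaffolds, so I must rehearse with both samples.

The key will explain that abundant adduct need not mean leftover dehydroalanine or a failed ring, and that an absent adduct cannot rule out Dhb. I will offer distortion toward tetrahedral geometry as the probable, but unproven, cause.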